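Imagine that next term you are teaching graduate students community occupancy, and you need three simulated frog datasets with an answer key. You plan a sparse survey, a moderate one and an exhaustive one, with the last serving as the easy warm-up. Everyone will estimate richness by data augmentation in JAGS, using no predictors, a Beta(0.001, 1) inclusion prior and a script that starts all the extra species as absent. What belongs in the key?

Your warm-up is the exercise most likely to alarm the class. With these settings, surveys that find practically every species produce the worst richness R-hat values. It doesn't happen every time, but values beyond 1.5 are common, and infinity is possible. Students will ask for more data, although hardly a frog species is missing. Then they will run longer, yet the problem can outlast 200,000 samples per chain with the last 50,000 kept. Whether keeping more would help is an open question.

So work each dataset yourself. Wherever richness R-hat stays over 1.1, launch another chain with the extra species present, and burn it in for just as long. Make a table of richness values for each chain. Then look separately at community occupancy and detection, which usually converge.

Have they converged, and do all chains stay by the observed count except for brief trips? Then the key gives the distribution and its R-hat. Do chains park at different totals, or remember their starts? Then the correct answer is that they stick and the interval is untrustworthy.

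Move the exhaustive survey to the end, and award marks for that table.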